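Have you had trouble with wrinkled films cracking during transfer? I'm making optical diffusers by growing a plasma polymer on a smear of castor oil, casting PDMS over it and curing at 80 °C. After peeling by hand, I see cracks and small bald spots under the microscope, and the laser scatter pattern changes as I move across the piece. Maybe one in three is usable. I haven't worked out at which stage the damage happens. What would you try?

The main suspects are peeling cracking the brittle skin, oil that's too deep in places, and thermal stress. To find out, photograph the same area after plasma, pouring, curing and peeling.

- If damage appears on peeling, go slowly under soapy water, keeping the PDMS nearly flat. A flexible substrate lets you peel that away instead.
- If it appears during curing, leave the PDMS at room temperature for 48 hours, which avoids thermal expansion.
- If pouring does it, thin the oil, since a skin whose wrinkles can't rest on the substrate may break and sink. Also degas beforehand and pour beside the film, letting the PDMS flow over.
- If it's there after plasma, shorten the exposure for cracks, or clean the substrate if the oil has dewetted.

I'd also spin coat the oil, since uneven thickness can change the wrinkles and the scatter even without cracks. Whether your film needs the substrate's support is uncertain, so test several oil depths, checked by weighing, starting below half the wrinkles' peak-to-valley height. Try that with a room temperature cure first.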